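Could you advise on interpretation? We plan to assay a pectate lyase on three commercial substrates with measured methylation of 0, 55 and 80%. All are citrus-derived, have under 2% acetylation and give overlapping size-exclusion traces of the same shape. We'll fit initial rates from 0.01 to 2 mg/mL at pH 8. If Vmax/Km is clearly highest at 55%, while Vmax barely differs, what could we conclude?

Comparisons between separately manufactured materials can credit one property with another's effect. With lyases, shorter pectins often give faster rates, and length can predict activity better than methylation does, so a fragmented product can fake a preference. That requires the substrates to differ in length, however, and your traces coincide. You need no size adjustment or larger panel.

Read the result in the ordinary way: among these substrates, the enzyme prefers moderate methylation when substrate is scarce. Methylation often changes Km much more than Vmax, so expect the advantage to fade towards saturation. Your planned range should show this. Go ahead, and report Km and Vmax/Km with the concentrations over which the preference holds.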